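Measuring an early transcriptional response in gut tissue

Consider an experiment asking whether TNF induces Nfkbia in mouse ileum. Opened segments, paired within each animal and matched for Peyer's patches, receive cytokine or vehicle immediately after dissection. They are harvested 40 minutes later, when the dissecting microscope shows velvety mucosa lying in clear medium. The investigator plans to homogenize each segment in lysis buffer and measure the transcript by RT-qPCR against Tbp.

The planned harvest is appropriate. Before lysing any intestinal explant, ask where its villi are. During overnight culture they detach, carrying epithelium and immune cells into the medium, and this shed material can contain all of the detectable response. Under those conditions, the medium must be centrifuged and its pellet extracted as a separate sample.

Here the incubation lasts only 40 minutes, which allows little shedding, and the appearance of the wells agrees. The villi are still on the segment and will go into the lysis tube with it. A separate pellet would add little.

Proceed by chilling the plate, rinsing each segment gently in cold PBS, and homogenizing it promptly. For each sample, calculate ΔCq = Cq(Nfkbia) − Cq(Tbp). For each pair, calculate fold change = 2^−(TNF ΔCq − vehicle ΔCq), counting animals as the replicates. Retain the matching for Peyer's patches, since segments with and without them contain different mixtures of cells. The result can be read in the ordinary way, as the response of the whole segment at that time.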